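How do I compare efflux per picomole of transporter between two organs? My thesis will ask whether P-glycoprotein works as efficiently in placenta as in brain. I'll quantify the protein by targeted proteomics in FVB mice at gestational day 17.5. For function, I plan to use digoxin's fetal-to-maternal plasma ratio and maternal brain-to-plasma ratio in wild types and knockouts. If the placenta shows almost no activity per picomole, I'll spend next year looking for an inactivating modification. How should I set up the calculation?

**Accepted answer:** Change your placental probe to paclitaxel before dividing anything by protein abundance. In FVB mice at this stage, the knockout has about forty times the wild-type brain ratio for digoxin, but nearly the same fetal ratio. The placental pump is nevertheless active, as paclitaxel's fetal ratio is seven to eight times higher without it at day 17.5. Digoxin would send you hunting for whatever disables a protein that is working.

Get the placental number this way.

1. Mate knockout females with knockout males, alongside wild-type pairs. The barrier is built from fetal cells, so the father's genotype counts.
2. Hold all collections, including proteomics, to day 17.5. Plasma binding shifts with age, and the paclitaxel effect is only about threefold two days earlier.
3. Dilute the Taxol formulation with water to 3.51 mM paclitaxel. From day 15.5, pump it subcutaneously at 1.0 µL/h for 48 hours to reach a steady level.
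4. Assay maternal and fetal plasma with a method that quantifies 0.2 ng/mL. Wild-type fetuses will have just a few percent of the maternal concentration. Calculate R as fetal concentration divided by maternal concentration.
5. For unbound ratios, dialyze the two plasmas separately, using 100 µL containing 26 nM paclitaxel against 350 µL of phosphate-buffered saline for 12 hours at 37°C. Each unbound fraction, fu, is buffer concentration divided by plasma concentration. Then unbound R = R × fetal fu / maternal fu.
6. Divide knockout R by wild-type R. Don't substitute a theoretical value of one for the knockouts, whose unbound estimates also fall below one.

That fold change minus one gives an efflux index that you can divide by abundance. It depends on the drug and on passive passage across each barrier, so a gap between organs would not itself demonstrate inactivation. Report digoxin for brain and paclitaxel for placenta as separate indices, and take the modification search off next year's schedule.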